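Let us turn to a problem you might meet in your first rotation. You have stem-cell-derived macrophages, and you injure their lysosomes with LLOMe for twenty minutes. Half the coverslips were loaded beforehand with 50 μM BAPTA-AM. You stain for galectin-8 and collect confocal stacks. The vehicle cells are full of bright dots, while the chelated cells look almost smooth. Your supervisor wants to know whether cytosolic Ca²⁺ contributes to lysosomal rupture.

A quick report of "almost complete protection" would mistake a missing marker for an intact membrane. Those lysosomes could be just as damaged, or worse. Galectin-8 binds sugars without Ca²⁺, yet its recruitment inside cells can need a fast, local Ca²⁺ signal, which BAPTA captures. We know this from phagosomes. The mechanism is unknown, and for LLOMe you must check by co-staining.

So add galectin-3, which still arrives under chelation, and make that your damage measure. Set up vehicle, BAPTA-AM and the slower chelator EGTA-AM at the same concentration, all with and without LLOMe. Choose an exposure that gives clear galectin-3 labelling with room to rise.

Now, find the galectin-3 compartments in their own channel. If you look only inside galectin-8 dots, you bring the error straight back. Take the injured mean per cell minus the uninjured mean, and compare arms within each independent experiment. Give galectin-8 its own graph.

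What if both markers fall? Confirm protection with preloaded dextran release. And if galectin-3 is unchanged? Remember that it favours extensive damage, so you need dextran to judge small holes too.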